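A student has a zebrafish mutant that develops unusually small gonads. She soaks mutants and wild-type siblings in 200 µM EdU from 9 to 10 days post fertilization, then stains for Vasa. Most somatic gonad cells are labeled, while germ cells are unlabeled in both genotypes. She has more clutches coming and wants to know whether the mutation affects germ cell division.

**1. Can she conclude that germ cells are resting in both genotypes?**

She cannot. At this age, EdU immersion can miss germ cells that are actively multiplying, and labeled neighbors validate the assay only for the soma. Poor incorporation is suspected but unproven.

**2. What should she measure, and will enough cells be positive?**

She should co-stain stage-matched larvae for Vasa and phospho-histone H3, which needs no uptake, detecting the latter with an HRP secondary and fluorescent tyramide. In whole-gonad stacks, she should score germ cells with nucleus-wide signal, a prophase pattern overlooked when only metaphases and anaphases are counted. Her index is 100 × positive germ cells / all germ cells. With this detection and scoring, roughly half may be positive in wild types at day 10. That is ample for comparing genotypes, although it is not a division rate.

**3. How can she check her interpretation?**

Not every lab sees this EdU failure, so she should count germ cells on days 8, 10, 12 and 14. Rising numbers without labeling confirm it. Genotype counts may separate about two days after the index does, and TUNEL can test whether death contributes.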